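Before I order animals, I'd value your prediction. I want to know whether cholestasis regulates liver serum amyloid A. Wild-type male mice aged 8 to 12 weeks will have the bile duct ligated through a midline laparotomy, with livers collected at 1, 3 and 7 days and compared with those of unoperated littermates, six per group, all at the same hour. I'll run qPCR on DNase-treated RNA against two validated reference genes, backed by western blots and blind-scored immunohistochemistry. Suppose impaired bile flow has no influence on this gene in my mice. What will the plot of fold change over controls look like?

Serum amyloid A is a major acute-phase protein, and hepatocytes switch it on when IL-6 and IL-1 arrive from an injury anywhere in the body. A laparotomy is just such an injury, and only your ligated mice get one. So even if bile flow is irrelevant, the plot won't be flat. I'd expect a large rise on day 1, roughly tens to hundreds of fold, declining by day 3 and approaching baseline by day 7. Your blots and staining should agree, because the induction is real, and it would look convincingly like an effect of cholestasis. Order sham-operated controls for each time point, with the duct exposed but left untied, and compare against those.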